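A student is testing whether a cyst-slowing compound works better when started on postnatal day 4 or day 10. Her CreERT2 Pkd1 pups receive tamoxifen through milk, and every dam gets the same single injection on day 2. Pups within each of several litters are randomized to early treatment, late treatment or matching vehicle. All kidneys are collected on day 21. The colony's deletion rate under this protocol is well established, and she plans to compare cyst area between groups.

1. When does age undermine such a comparison?

It does so when tamoxifen is given at different ages. Measured kidney Pkd1 deletion can sink to around 1% with induction after the first week, so each induction day needs its own measurement.

2. Does that apply here?

It does not, because every pup is induced on day 2. Only the compound's start date varies, and randomized littermates should have comparable initial deletion.

3. How should she proceed?

She should keep her routine deletion check and compare cyst area as planned, accounting for litter.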